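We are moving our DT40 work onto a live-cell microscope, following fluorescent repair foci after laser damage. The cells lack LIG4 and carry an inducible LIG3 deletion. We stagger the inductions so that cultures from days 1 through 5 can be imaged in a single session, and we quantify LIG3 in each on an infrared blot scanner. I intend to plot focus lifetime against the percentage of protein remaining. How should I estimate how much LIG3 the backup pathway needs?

That plot could credit day 3 cells with ligase function they have already lost, then mistake later apoptosis for a repair threshold. Activity collapses by days 2 to 3 while the band survives, however precisely you scan it.

Put extract activity on the horizontal axis, and add a day 3.5 culture. From each flask, score apoptosis and prepare whole-cell extract by three hypotonic freeze-thaws, 500 mM KCl extraction, clearing, and dialysis. Combine 0.5 to 2 µg with 50 ng cohesive-ended linear plasmid in 20 µl containing 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Allow one hour at 25°C, deproteinize, and separate on agarose. Calibrate products/(products + linear substrate) against uninduced dilutions. A depleted extract should stay inactive at 5 µg and recover with about 5 ng purified LIG3.

Base your conclusion on inactive cultures that are not yet apoptotic, probably days 3 and 3.5. The reaction mainly detects LIG3, but LIG1 can still support repair under your microscope. Not every laboratory sees this lag, so compare your own activity and scanner curves.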